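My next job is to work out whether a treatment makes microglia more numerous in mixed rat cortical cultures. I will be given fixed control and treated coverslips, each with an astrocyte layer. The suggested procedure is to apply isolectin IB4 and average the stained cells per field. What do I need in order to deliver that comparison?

I need a marker that sees a microglial cell in either shape. IB4 lights up the round cells here and misses ramified ones, so I would undercount, and I could mistake rounding for multiplication. Iba1 labels both. I will stain the two groups together, image random fields at fixed settings, and count every Iba1-positive cell. I could trust lectin totals only if co-staining showed IB4 marking the same cells as Iba1 on both control and treated coverslips. My totals will come from Iba1, with IB4 kept for a separate round-cell tally.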